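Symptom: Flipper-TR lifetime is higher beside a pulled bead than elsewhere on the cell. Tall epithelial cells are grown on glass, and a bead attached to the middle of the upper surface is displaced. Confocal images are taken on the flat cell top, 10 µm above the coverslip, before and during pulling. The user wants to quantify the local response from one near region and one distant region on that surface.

Assessment: Region comparisons can mislead in basal images, where the outer 1–2 µm of the footprint reads high, probably because free and glass-adhered membrane are detected together. Here both regions contain only free upper membrane, far above the contact with the glass, so that effect does not apply.

Action: Use ordinary region means. Calculate near minus distant during the pull, then subtract the same difference measured beforehand. Keep region sizes and focus fixed, and leave out the bead itself. A positive result is consistent with a local rise in tension.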